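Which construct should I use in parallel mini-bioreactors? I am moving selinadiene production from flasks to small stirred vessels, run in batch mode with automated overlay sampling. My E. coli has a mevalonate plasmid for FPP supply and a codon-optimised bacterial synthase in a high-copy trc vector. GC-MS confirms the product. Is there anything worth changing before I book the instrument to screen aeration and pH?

What stands out is a whole mevalonate pathway feeding a trc-driven synthase. Whatever the vessel, that enzyme can be too scarce even after codon optimisation, leaving FPP to inhibit mevalonate kinase. Switch the synthase to T7 on a ColE1-type plasmid, use a DE3 host, and run the precursor genes moderately from lacUV5 on p15A. You could see around three times the titre, though some enzymes hardly respond. Few have been tested, so reserve vessels for trc in the same host and pathway background before you explore aeration or pH.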